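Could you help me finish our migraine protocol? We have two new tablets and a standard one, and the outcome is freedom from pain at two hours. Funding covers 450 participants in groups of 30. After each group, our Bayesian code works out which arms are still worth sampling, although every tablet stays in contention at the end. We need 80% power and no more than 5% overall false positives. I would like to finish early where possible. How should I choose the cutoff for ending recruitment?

Leave that cutoff until you have sized the first stage. Dropping arms by expected loss can breach 5% even if you enrol all 450 and never alter the final rule. The suspected cause, which is untested, is that a tablet with a lucky start stops being sampled and carries that estimate to the finish.

Begin by simulating one analysis at 450. You need adequate power and some unused type I error. Otherwise, change the size or the margin for superiority.

Now switch dropping on, keep the total at 450, and make the tablets equally effective. Try first looks at 30, 60, 90 and onward until familywise error meets 5%. Then check power with your anticipated benefit.

In both scenarios, save each stage's best decision and the largest expected gain in the probability of deciding correctly. Replay the runs, stopping when that gain is at most C/Q, the stage cost over the loss from a wrong decision. Take the largest C/Q that satisfies both targets, and verify it on 5,000 new runs per scenario.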